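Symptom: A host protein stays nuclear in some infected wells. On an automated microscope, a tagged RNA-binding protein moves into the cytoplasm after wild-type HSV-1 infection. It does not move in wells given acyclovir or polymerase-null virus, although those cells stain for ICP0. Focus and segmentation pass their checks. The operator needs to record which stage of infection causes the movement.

Recording "replication-dependent" would treat two changes as one. These wells lack new genomes, but they also contain far less viral RNA, and ICP0 staining cannot show that overall expression is equal.

1. Repeat the plate with an established ICP4 mutant added. It fails to replicate but overproduces immediate-early transcripts. Include a strain lacking all immediate-early expression to see whether entry suffices.
2. Measure genome amplification by qPCR in matching wells.
3. Extract RNA from every condition, including drug wells. Check that rRNA is steady, add spike-ins to equal RNA masses, then deplete rRNA and sequence. Report viral reads divided by spike-in reads, times one million. Library-size scaling misleads because host shutoff varies among strains.
4. Tabulate movement, replication and viral RNA together.

If any verified nonreplicating virus moves the protein, confirm by cell fractionation and record that replication is not strictly required. This does not prove that RNA amount is the trigger. If none does, and all fall short of the RNA levels in responding wells, record the question as unresolved.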